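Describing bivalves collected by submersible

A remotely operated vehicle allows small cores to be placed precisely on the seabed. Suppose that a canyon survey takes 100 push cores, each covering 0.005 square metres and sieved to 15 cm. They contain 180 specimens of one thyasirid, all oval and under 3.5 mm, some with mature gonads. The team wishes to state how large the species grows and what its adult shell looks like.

Most people would first draw a length histogram and accept its upper edge, taking the mature gonads as confirmation. Yet maturity need not end growth or change in shape, and every tube samples the same thin layer.

When no large animals occur in a total area A, their 95% upper density limit is about 3/A. Here A is 0.5 square metres, so six per square metre cannot be excluded. Clumping loosens this bound, and it says nothing about sediment below 15 cm.

The decisive step is therefore to change the sample. Obtain deeply dug, large-volume material, such as archived mud-filled trawls, and sieve the lower layers of longer cores separately. Test larger thyasirids for identity by prodissoconch or DNA, since growth can make them angular and more strongly furrowed. Then plot proportions against length to see whether shape stabilises.

Overlooked large adults are known from only a few field observations, and an unchanged limit in deep material would support a minute species. Until then, report the observed maximum and ripe sizes separately, and leave full-grown size and form open.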